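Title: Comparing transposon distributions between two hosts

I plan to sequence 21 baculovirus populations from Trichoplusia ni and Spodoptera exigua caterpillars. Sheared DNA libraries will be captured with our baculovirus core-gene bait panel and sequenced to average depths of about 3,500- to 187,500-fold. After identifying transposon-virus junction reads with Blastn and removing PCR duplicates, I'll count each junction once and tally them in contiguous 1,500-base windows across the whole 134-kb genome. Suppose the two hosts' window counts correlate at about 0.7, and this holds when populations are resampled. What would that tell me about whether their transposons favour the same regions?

A window's count reflects both how often transposons inserted there and how likely each junction was to be recovered. Here recovery depends on hybridisation to core-gene baits. Core genes make up very roughly a third of the genome, and capture extends only about a fragment length beyond each bait. Many of the approximately 90 windows will therefore be sampled mainly through off-target carryover, and these will be the same windows in both hosts.

If insertion were entirely random, both datasets would still show high counts in baited windows and few elsewhere. A shared severalfold difference in recovery could give a correlation of 0.7 with adequate counts, and capture can produce differences of tens to hundreds of fold. High average depth does not remove this bias. Nor does counting each junction once, because deeper sampling finds more distinct rare insertions. Resampling populations simply reproduces the same bait pattern.

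The panel could also hide real preferences. Insertions that disrupt essential core genes are less likely to persist, so hotspots in dispensable regions may be the very ones missed.

The correlation would therefore not establish that the two hosts' transposons favour the same regions, and it would most likely be dominated by the shared capture design. A genome-wide comparison needs uncaptured sequencing of purified viral DNA or baits tiled across all 134 kb. With the existing panel, the analysis should be restricted to well-covered windows, with counts modelled against local deduplicated viral depth. Any remaining correlation would support shared distributions within those regions only.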